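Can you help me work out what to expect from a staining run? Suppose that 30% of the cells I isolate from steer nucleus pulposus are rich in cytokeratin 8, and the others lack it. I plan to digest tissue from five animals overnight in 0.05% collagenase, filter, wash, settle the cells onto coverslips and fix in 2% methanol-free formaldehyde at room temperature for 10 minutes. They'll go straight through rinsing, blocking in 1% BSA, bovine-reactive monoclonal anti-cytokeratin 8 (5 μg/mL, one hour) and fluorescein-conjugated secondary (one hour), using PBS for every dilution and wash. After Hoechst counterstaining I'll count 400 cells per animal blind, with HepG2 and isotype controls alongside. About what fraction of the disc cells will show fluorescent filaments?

The count depends on whether antibody can reach the filaments. Cytokeratin 8 is cytoplasmic, behind a lipid membrane roughly 5 nm thick. An IgG is about 150 kDa and 10–15 nm across, so it needs substantial holes to enter, and both the primary and secondary must get through.

Incomplete permeabilization by methanol might ordinarily cost a few positive cells, but this procedure contains no methanol at all. The fixative is methanol-free, and every later solution is PBS without detergent. Ten minutes in 2% formaldehyde cross-links proteins while leaving most membrane lipid in place. Antibody at 5 μg/mL, roughly 30 nM, is ample, and it could diffuse across an open cell in seconds to minutes, but an hour does little against a largely intact membrane. Hoechst, at roughly 0.5 kDa and membrane-permeant, will still enter, so good nuclear staining will give no warning.

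Overnight digestion, handling and fixation could make some cells leaky. To approach 30% staining, however, nearly all the cytokeratin-rich cells would need antibody-sized holes. Collagenase attacks the matrix rather than the lipid bilayer, and most recovered cells should be intact. If, as a rough allowance, 5–10% are leaky, only about 1.5–3% of all cells would stain, or 6–12 of each 400 instead of 120.

The expected result is therefore close to zero, probably a few percent at most, with filaments visible mainly in damaged cells. The HepG2 cells should also be largely negative if processed identically, which would expose the fault, while the isotype control will simply look clean. Adding 0.1–0.2% Triton X-100 in PBS for about 10 minutes after fixation and before blocking, or using cold methanol, should restore bright HepG2 filaments and bring the disc count to about 30%.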